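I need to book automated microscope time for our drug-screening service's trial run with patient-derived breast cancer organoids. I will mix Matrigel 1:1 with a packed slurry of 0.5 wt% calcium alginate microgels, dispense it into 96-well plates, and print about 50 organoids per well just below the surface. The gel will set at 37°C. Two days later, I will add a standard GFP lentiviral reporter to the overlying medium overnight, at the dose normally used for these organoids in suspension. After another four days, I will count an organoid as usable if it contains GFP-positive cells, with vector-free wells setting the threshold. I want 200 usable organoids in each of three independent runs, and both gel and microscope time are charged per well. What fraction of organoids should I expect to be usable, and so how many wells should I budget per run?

The dose comes from suspension, where virus reaches the cells directly. In my wells it has to cross gel first, and a lentiviral particle is about 100 nm wide, large enough for Matrigel to hinder it badly. That would make me pessimistic about an ordinary dome, but my organoids will not sit as they do in a dome, where many lie far below the medium. Mine will all be just under the surface.

How much does that buy me? In free liquid, a particle this size diffuses several hundred micrometres overnight. Even with a hundredfold slowing, it would travel several tens of micrometres. Shallow printing could therefore put most organoids within reach, although a modest error in depth could matter a lot.

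The material is also only half Matrigel. I expect the alginate beads themselves to exclude virus, but liquid carried in with the slurry should loosen the Matrigel between them, and bead boundaries or needle tracks may offer easier routes. Alginate is negatively charged, so I do not expect it to bind the virus strongly. I cannot count on open channels, but I see no reason to assume a sealed barrier.

The cells will also be in two-day-old clusters, with mainly their outer layer exposed. That should reduce the fraction of cells transduced compared with suspension. My criterion, however, is any GFP-positive cells in an organoid. If 50 cells are exposed and each has only a 3% chance, nearly 80% of organoids qualify. At 1%, about 40% do. Those rates are illustrations, but they show how poor delivery per cell can still give a good yield of organoids.

Four days should be enough for GFP expression, and the vector-free wells account for autofluorescence. Shallow placement should make sparse positive cells easier to see as well.

On balance I expect a majority to be usable, and I will take 70% as my working figure. I am only moderately confident of a majority, and less sure of the number. That gives 35 per well, so six wells would just reach 200. I will budget eight transduced wells per run, which covers a yield as low as 50%, plus two vector-free wells, making ten per run and thirty overall. I will count the first run before confirming the other two bookings.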